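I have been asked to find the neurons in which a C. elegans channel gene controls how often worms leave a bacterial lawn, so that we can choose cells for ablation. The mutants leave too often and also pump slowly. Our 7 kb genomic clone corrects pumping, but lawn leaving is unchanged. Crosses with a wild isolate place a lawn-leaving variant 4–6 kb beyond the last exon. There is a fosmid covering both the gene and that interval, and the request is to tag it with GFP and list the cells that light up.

My cell list will only be useful if it comes from DNA that rescues lawn leaving. That fosmid looks complete, but the crosses could only find places where the two strains differ. An essential enhancer that both strains share could lie tens of kilobases away in either direction. Without it, I might see bright fluorescence everywhere except the neurons that matter. The outside variant and the partial rescue both tell me to start wide.

1. I will confirm with independent alleles and complementation tests that this gene affects lawn leaving.
2. I will choose overlapping fosmids, which can recombine in an array, reaching about 25–40 kb on each side of the gene. The upstream side stays long even though the variant is downstream. If the interval sits in a neighboring gene, I will include all of that gene.
3. I will co-inject them at about 10 ng/µL each with a red marker. Alongside, I will make lines with each fosmid alone, the 7 kb clone and the marker alone.
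4. I will score leaving and pumping separately, with at least three independent lines per mixture and three assays per line.
5. If only the combination rescues, I will trim each end and test a version with the channel gene disrupted, since other genes come along too. If nothing rescues, I will go wider or add complex genomic carrier DNA.
6. I will then put GFP into the rescuing design, check that it still corrects leaving, and identify candidate cells for ablation.

Those flank lengths rest on a single locus and may be more than I need. Extra DNA might supply enhancers or merely prevent silencing. Trimming will show how much this gene requires.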